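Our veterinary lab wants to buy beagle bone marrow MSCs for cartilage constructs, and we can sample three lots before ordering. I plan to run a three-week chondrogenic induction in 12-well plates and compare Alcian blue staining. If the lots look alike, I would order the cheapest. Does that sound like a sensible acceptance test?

Most buyers would accept any lot that turns the well blue, but that shows sulfated glycosaminoglycans, which need not be cartilage matrix. Among horse cord MSCs, sources with comparable monolayer colour differ sharply in the cartilage they make in 3D. For canine marrow lots the relationship is untested, so count a blue well as unconfirmed evidence.

Use your samples this way:

1. Run the plates and record under phase contrast whether the stain is in the cells or between them.
2. Base acceptance on 5 × 2 mm type I/III collagen sponges, each given 500,000 cells in 20 µl and 1 hour at 37 °C to attach.
3. Maintain them for 28 days at 21% oxygen in incomplete chondrogenic medium plus 50 ng/ml BMP-2 and 10 ng/ml TGF-β1, with factor-free controls.
4. Compare safranin O, type II collagen protein, and Col2a1, Acan and Sox9 transcripts. Check type I collagen and alizarin red for fibrous matrix and mineral.

Ask the vendor to hold the lots, then order the cheapest one that builds abundant cartilage matrix in the sponges.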